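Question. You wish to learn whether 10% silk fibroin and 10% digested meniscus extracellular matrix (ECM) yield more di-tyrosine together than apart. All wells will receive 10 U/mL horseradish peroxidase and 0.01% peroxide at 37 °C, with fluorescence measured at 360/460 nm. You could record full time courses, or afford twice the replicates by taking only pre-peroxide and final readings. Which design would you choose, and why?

Model answer. Subtracting a first reading assumes that everything else glowing in the sample stays constant. Where that is false, changes in native light are assigned to the target, however many replicates are averaged. Microscopists face a related confusion when chloroplasts' natural green rim passes for a tagged protein, and they need untagged cells to recognise it.

The native light here comes from ECM, and it happens to be unstable. It declines for around ten minutes after enzyme and peroxide meet, more so at higher peroxide, which a no-peroxide control would also miss. Two readings would make ECM's gain too small, even negative. The predicted sum would then be too low, which could exaggerate any apparent cooperation.

I would choose time courses, reading before peroxide, straight afterward and at intervals of five minutes or less. I would zero silk and blend initially, but ECM alone at the end of its decline, and plot the blend beside the two components added together. Even an excess over that sum would not prove extra bonds. Silk might form crosslinks with ECM or simply lessen its dimming, and fluorescence cannot separate these explanations.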